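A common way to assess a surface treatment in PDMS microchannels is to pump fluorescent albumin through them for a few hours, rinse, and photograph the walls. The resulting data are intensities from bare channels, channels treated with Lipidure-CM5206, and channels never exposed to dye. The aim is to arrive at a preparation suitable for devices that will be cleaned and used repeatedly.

Write wall intensity as I = B + kS, where B is background, S is bound protein and k is fixed by the imaging conditions. At identical settings, R = (coated − B)/(bare − B) cancels k and gives the fraction of adsorption remaining.

If protein binds mainly to exposed PDMS, R roughly tracks the area left unprotected during flow. What counts, therefore, is polymer that stays attached. Ethanol, the obvious solvent, hardly swells PDMS and probably leaves only a loose deposit, so R can remain near one. Chloroform expands the network, which should admit chains and grip them on drying. This mechanism is inferred, and the best solvent ratio is unknown.

Accordingly, mix ethanol and chloroform 1:9 by volume in a fume hood. Add polymer equal to solvent mass × 0.005/0.995. Briefly fill and empty bonded channels with glass and PTFE tools, checking a spare for damage first. Dry until mass stabilises and dimensions return, then sterilise and rinse.

Expect the blocking to persist through ethanol washes and heat sterilisation, but remeasure R after your own cleaning routine.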